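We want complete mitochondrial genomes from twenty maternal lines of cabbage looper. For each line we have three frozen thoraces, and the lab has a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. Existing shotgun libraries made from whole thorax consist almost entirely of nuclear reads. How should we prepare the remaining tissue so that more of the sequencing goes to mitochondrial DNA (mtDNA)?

Shotgun reads sample DNA roughly by mass. One nuclear genome outweighs tens of thousands of mitochondrial genomes, so a little nuclear material can dominate a pellet full of mitochondria.

If all nuclei sedimented at 1,000 × g, the next pellet would serve. In moth thorax, however, much nuclear DNA stays suspended and comes down by about 6,000 × g. That pellet is no richer in mtDNA than the tissue, and is possibly poorer. Enough mitochondria remain above it to be collected, which leads to these steps. Each spin lasts 10 minutes at 4 °C.

1. Homogenize three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve an aliquot.
2. Clear debris at 1,000 × g.
3. Spin the supernatant at 6,000 × g. **Carry the liquid forward**, saving the pellet only for checking.
4. Spin that liquid at 13,000 × g and extract DNA from its pellet.

Too gentle a middle spin leaves nuclear material suspended, while too hard a spin removes mitochondria too. Because the evidence comes from one species, first try 2,000, 4,000, 6,000 and 8,000 × g on portions of cleared homogenate, finishing each at 13,000 × g.

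Assay both pellets and the reserved aliquot for a mitochondrial gene and a single-copy nuclear gene. Each qPCR cycle ideally doubles the product, so ΔCt = Ct(nuclear) − Ct(mitochondrial) tracks the base-two logarithm of their ratio. Enrichment is therefore E = 2^(ΔCt of fraction − ΔCt of homogenate). Choose the force with the highest final E that leaves enough DNA for a library.

A baseline mitochondrial read fraction p becomes Ep parts against 1 − p, giving an expected fraction of Ep/(1 − p + Ep). Confirm this with pilot sequencing, since qPCR can overstate the gain.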